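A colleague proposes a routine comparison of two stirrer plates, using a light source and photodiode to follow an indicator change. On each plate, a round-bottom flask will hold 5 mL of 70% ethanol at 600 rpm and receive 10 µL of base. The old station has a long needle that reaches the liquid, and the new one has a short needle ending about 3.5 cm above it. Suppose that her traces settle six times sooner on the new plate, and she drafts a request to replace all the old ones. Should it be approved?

These traces would not justify the purchase, because the needles alone could account for the whole difference. With this liquid and flask at 400–800 rpm, a drop released from 3.5 cm is mixed in roughly a fifth to an eighth of the time needed for one released at the surface. That matches or exceeds the benefit of doubling the stirrer speed. It is a real change in mixing, so recording it with a photodiode does not remove it.

She should use one needle, flask and bar on both plates, with the same delivery rate and the same rule for reading the traces. On each plate, she should clamp the tip at the liquid surface and time four additions, then clamp it 3.5 cm higher and time four more. If the plates are also used at 200 rpm, she should repeat the set there, where that fall no longer shortens mixing.

The plates can then be compared at matching height and speed. If they agree within the scatter, keep the old plates and raise their needles for work at 600 rpm.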